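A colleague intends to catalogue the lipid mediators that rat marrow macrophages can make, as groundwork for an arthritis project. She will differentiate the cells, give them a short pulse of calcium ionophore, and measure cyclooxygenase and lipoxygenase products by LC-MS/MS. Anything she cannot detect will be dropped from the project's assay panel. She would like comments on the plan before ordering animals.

The weak point is dropping mediators on the strength of one short pulse. In M-CSF-derived C57BL/6J mouse macrophages, 2.5 µM A23187 for 15 minutes produces substantially less of these products overall than 1% Staphylococcus aureus-conditioned medium for 3 hours. She risks discarding compounds that her cells are quite able to make.

Will rat cells rank the stimuli the same way? My guess is that they will, but results vary among labs even for mouse cells, so she should begin with a comparison.

She should divide cells from at least three rats of the same sex among four treatments: 2.5 µM A23187 and 1% conditioned medium, each for 15 minutes and for 3 hours. Matching the times lets her separate the effect of the stimulus from that of a twelvefold longer wait. Each treatment needs its own vehicle control, which for the medium is 1% uninoculated broth. She also needs cell-free blanks and a viability measurement after stimulation.

One way to make the medium is to grow strain 6850 in brain heart infusion broth under biosafety level 2 conditions, shaking at 37 °C for 18 hours. She can clear the culture at 3,400 × g for 10 minutes and filter the supernatant at 0.22 µm, keeping to that batch throughout. The dose is 15 µL per well in 1.5 mL PBS with 1 mM calcium chloride.

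At each endpoint, the supernatant goes into 3 mL ice-cold methanol with deuterated standards and stays at −20 °C for over 2 hours. After a 10-minute spin at 1,200 × g and 4 °C, she should dilute the liquid with 8 mL water at pH 3.5 and extract it on C18.

Ionophore keeps its place if its best yield of her targets above blank is as good as the medium's best and the cells remain viable. Failing that, she should build the catalogue with conditioned medium. Nothing should leave the panel until this comparison is done.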